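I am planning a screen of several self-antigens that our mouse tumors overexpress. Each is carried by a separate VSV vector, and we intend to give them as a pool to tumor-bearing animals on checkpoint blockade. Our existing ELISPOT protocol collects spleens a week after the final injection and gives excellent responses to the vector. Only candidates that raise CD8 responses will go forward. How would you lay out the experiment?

The most important change is to move the deciding harvest to about 30 days after the final injection. Your protocol suits antiviral T cells, but responses to a tumor self-antigen can still be building while those contract. Pooling lowers each vector's dose, so a useful candidate can look blank early and be positive a few weeks later.

1. Assign mice to harvest dates before treatment. Add a day 10 cohort to follow the kinetics, but reject nothing on its results alone.
2. Consult your survival curves and begin treatment early enough for controls to reach the late date. Record every death, because survivors tend to be stronger responders and inflate the average.
3. Give every candidate the same dose per vector.
4. At both harvests, include an irrelevant-antigen vector group matched for total dose and blockade, plus a blockade-only group. Blockade can expand antitumor cells by itself, while vector without tumor antigen can suppress them.
5. Run IFNγ ELISPOT on purified CD8 cells against your tumor, an unrelated tumor, each candidate's peptides and a vector peptide, with unstimulated wells alongside. Use the early plating density again at day 30, and add a lower one in case counts climb.
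6. Calculate net spots per million as (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated.
7. Advance candidates that exceed the vector controls from the same day, using the peptide wells to confirm specificity. Sample later if counts are borderline but rising.
8. Retest pooled negatives individually at full dose, again with a late harvest.

The delayed rise rests on thin evidence from a single model, so day 30 is a starting point and may not be the peak. Your two cohorts will show which way your responses are moving. Test tumor control separately, since an immunogenic antigen may add nothing to blockade.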